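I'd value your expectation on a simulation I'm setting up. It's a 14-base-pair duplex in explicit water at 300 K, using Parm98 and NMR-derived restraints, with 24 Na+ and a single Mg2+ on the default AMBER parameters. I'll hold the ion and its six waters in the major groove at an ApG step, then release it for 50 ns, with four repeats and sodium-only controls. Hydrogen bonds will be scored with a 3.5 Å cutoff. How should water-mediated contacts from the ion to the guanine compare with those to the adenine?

My first thought is that guanine should win. Its major-groove edge offers two acceptors, N7 and O6, next to each other in a region of strongly negative potential, and the waters around Mg2+ are very good donors. Adenine offers N7, but has an amino group in place of the carbonyl. That group is a donor, and the coordinated waters, with their oxygens facing the metal, are poorly placed to accept from it.

Could the ion lose a water and bind directly, removing the bridges you want to count? That's unlikely here. First-shell exchange on Mg2+ takes around a microsecond in reality and is generally slower with standard parameters, whereas you have 200 ns in total. The intact hexahydrate could wander off in some repeats, but that would reduce contacts to both bases. Nor should the starting pose dictate the result, since the complex can rotate and shift between neighbouring acceptors far faster than 50 ns.

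So I'd expect more frequent and longer-lived water-mediated contacts to guanine, often with two different shell waters donating to N7 and O6 at once. Adenine should make fewer, more intermittent contacts, mainly through N7, with little true hydrogen bonding at N6. The exact occupancies will vary among your four runs with how long the ion stays, but the preference for guanine should hold while it occupies that step.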